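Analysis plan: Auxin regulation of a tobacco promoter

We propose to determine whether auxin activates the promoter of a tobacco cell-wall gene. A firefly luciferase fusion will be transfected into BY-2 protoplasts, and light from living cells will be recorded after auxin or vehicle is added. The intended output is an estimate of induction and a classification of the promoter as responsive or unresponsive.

The rest after transfection will be set at 6 hours, with longer rests checked before any negative classification. Cells will be transfected in the morning, receive 200 µM D-luciferin when the rest ends, and be treated following a one-hour baseline.

The reason comes from Arabidopsis cell-culture protoplasts, where the cytokinin reporter ARR5p::LUCm3 gains brightness overnight but loses most of its inducibility relative to background. If our auxin reporter behaves similarly in tobacco, a routine next-day assay could misclassify it. One batch will therefore be divided into 6-hour, 8-hour and overnight groups and recorded under identical settings.

Induction estimates will draw on at least two independent transfections, providing no fewer than four auxin and four vehicle wells. We will integrate each trace over the same post-treatment window, then calculate auxin divided by vehicle and auxin minus vehicle. Both will be assessed against replicate variation. Persistently flat traces will prompt qPCR of a native auxin-inducible transcript to establish whether the cells respond.

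We will report the construct as unresponsive only if it stays flat at all three rests in demonstrably responsive cells.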